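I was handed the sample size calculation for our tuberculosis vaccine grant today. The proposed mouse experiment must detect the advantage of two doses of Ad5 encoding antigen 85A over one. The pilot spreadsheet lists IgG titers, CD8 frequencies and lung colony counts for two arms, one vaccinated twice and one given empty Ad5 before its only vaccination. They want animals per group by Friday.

I can't trust that gap as my effect size. Earlier Ad5 usually dampens or erases antibody and CD8 responses to the insert, so I'd probably overestimate the advantage and order too few mice. I'll request a concurrent buffer-then-vaccine arm and power on twice-vaccinated minus buffer-first mean logs.

Could I guess a correction instead? No, because labs get mixed results, and antibodies occasionally climb (with fiber-displayed epitopes or, mysteriously, Friend virus antigens). I need to check empty-first minus buffer-first here, separately for IgG, T cells and protection.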